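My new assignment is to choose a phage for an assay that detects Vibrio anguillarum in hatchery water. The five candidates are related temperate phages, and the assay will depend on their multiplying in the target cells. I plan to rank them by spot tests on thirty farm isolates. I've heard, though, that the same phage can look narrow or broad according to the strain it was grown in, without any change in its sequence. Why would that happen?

The effect itself is real. Switching the producer strain can widen these phages' spot range severalfold, though some stocks remain narrow. The difference can outlast CsCl purification, with identical phage genomes and hosts whose annotated restriction-modification systems match.

My money is on the cell giving the particles some property that isn't written in their sequence. That could be methylation that shields the DNA from restriction. A less likely story is that another phage or a tail-like particle travels through purification with one stock and suppresses the additional strains.

For the assay, ranking one stock per candidate could make me reject a good phage, so this is my plan.

First, and above all, I'll plaque-purify the five and raise each on at least two strains, treating every preparation as its own contender.

Second, I'll level them at 10^9 PFU/mL and put 10 μL drops on triplicate lawns of the thirty isolates, poured from 0.3 mL of culture and 4 mL of 0.4% marine broth top agar. Each drop gets read as clear, turbid or absent.

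Third, I'll add serial dilutions and lysates from uninfected producers. Extra zones need not mean extra infections, and my assay needs replication. An isolate that never shows plaques counts as merely inhibited, and a zone shared with the control lysate is insufficient evidence of phage activity.

Fourth, wherever sister stocks disagree, I'll sequence both for mutations and stray phages. I'll also remove soluble inhibitors on 1.3–1.6 g/mL CsCl (100,000 × g, 4 °C, 24 hours) and retest at 10^9 PFU/mL. Growing each on the other's producer will tell me whether the difference can be reversed.

I'll take forward the phage and producer combination that forms plaques on the most farm isolates, and write both names into the assay specification.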